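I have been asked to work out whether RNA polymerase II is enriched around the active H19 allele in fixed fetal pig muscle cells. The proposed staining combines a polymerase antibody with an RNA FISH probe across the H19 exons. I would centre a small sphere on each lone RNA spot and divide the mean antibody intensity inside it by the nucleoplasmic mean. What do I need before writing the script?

I need each sphere centred on the gene. About three quarters of single H19 spots in this tissue are away from both loci, probably because the RNA accumulates elsewhere, so I would mostly sample the wrong neighbourhood. I'll test candidate tags by RNA–DNA FISH in 50–100 nuclei, requiring RNase-sensitive spots that adjoin an allele about as often as those of IGF2, which stays at its locus. With a tag that passes, I'll centre the spheres on the tagged DNA signal. Until then, I'll report only polymerase enrichment around H19 RNA signal.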